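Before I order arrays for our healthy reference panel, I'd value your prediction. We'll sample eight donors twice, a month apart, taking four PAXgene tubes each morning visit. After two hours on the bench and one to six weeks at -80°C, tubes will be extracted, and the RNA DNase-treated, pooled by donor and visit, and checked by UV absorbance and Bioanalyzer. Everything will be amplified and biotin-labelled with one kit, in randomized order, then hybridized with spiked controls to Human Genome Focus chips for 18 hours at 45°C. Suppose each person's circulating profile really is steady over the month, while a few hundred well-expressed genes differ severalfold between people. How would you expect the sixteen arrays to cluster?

I'd expect eight tight pairs, with each array's nearest neighbour being the same donor's other visit, and longer branches separating the donors.

If each profile is steady, only technical noise separates a person's two arrays. For well-expressed genes, that is roughly tens of percent at most, against severalfold differences in a few hundred genes between people. Pooling four tubes smooths out extraction variation, morning sampling limits circadian differences, and randomized labelling keeps processing order from tracking donor or visit.

I did pause over the freezing, since ordinary blood lyses on thawing and exposes its RNA to nucleases. Could one week versus six in the freezer pull a pair apart? To do that, storage would have to alter many transcripts substantially, and differently between visits. But PAXgene reagent has already lysed the cells and stabilized the RNA during those two hours on the bench, and six weeks at -80°C is short for tubes designed to be stored for years. Every sample also gets the same single thaw, so any small selective loss is shared, and your Bioanalyzer traces would reveal a degraded preparation. Freezing won't change the clustering.

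The abundant globin RNA in whole blood will cost you some detection of faint transcripts, but the genes distinguishing your donors are well expressed and should remain easy to measure.

After normalization, expect high correlations across all sixteen arrays, because most genes are similar in everyone, with the highest values within donors. Clustering on the most variable expressed genes will make the pairs especially clear, and I wouldn't expect grouping by visit or storage time. Go ahead and order the arrays.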